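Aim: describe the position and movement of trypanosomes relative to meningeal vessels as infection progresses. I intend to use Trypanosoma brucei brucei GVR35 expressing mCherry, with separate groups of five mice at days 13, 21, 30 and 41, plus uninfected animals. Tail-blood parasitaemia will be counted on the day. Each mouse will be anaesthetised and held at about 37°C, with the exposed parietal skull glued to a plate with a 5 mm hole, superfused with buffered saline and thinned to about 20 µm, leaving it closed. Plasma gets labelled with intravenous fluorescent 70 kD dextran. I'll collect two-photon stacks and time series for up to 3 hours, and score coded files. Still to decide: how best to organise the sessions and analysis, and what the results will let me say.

Let's start with what lies under the window. With the skull closed, we look through bone into the dura, then the leptomeninges and superficial cortex. These layers are tightly packed, so we could mistake a dural parasite for one in the subarachnoid space. That matters for any claim about brain invasion, but we can manage it by recording second-harmonic signal from bone and dural collagen and tracing the pial vessels, marking borderline positions as unassigned.

Could the preparation itself put parasites outside vessels? Drilling can heat or bruise the dura, but to create a trend across infection, it would have to release substantial numbers. That is unlikely with gentle thinning and no bleeding. We should exclude haemorrhagic fields and compare early with late recordings. Dextran may also seep from dural vessels even in uninfected mice, so we take vessel outlines soon after injection.

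Then there is speed. Trypanosomes can move several micrometres or more per second, so slow stacks can distort or double-count them. We should use stacks for anatomy and fast single-plane movies, roughly ten frames per second or better, for motion. Parasites in flowing blood will mostly appear as streaks.

So we can go ahead. We interleave infection stages and controls across sessions, ideally by staggering inoculations, keep the superfusate warm, and choose a dextran colour well separated from mCherry. In each mouse we sample fields by a fixed rule, in the same order of stacks and movies. We then report extravascular parasites per area by layer, distance to the nearest vessel against random positions in that layer, and speed and confinement, summarised per mouse alongside parasitaemia. That lets us describe how location and movement differ between stages in the parietal meninges. It won't establish the route of entry, individual progression or invasion of deeper brain.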